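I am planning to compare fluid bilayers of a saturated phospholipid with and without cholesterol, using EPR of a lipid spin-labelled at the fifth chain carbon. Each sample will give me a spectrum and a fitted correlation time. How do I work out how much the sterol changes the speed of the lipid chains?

Don't assume the chains share the label's slowdown. In simulated fluid DPPC, cholesterol slows such a label about twofold, but strongly orders host carbon 5 while barely changing its effective correlation time. Labs disagree on this, so test your own bilayer.

Simulate it with and without cholesterol. Follow matched axes, using the cross products of the label's N–C bonds and of carbon 5's C–H bonds. Fit each axis's second-rank orientational correlation function for order (from the plateau) and time (from the decay) separately. Transfer the slowdown only if both times change by the same factor within small errors.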